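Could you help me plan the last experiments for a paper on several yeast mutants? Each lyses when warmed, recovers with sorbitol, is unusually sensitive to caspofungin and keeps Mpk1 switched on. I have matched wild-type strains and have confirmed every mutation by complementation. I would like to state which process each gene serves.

These phenotypes arise when pressure strains the wall, whether the wall is weak or is fortified against excess turgor. Complementation cannot separate those causes. For each mutant, compare Zymolyase lysis curves with wild type, including enzyme-free controls. Measure intracellular glycerol per unit of culture density without stress. Then delete GPD1 and GPD2 together and retest every phenotype. Propose a wall function where digestion is rapid, glycerol is normal and the defects remain. Propose glycerol homeostasis where digestion is slow, glycerol is high and the defects ease. Otherwise, report only constitutive wall stress.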